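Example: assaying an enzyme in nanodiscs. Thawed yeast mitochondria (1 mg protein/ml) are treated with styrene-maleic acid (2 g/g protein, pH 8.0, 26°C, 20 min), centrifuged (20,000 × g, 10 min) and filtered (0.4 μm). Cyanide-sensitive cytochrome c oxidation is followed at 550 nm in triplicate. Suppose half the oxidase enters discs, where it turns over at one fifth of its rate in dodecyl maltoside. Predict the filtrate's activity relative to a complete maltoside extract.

Picture an oxidase molecule in the thawed inner membrane. Over twenty minutes, polymer inserts into the lipid around it and either cuts it out in a disc or leaves it in a membrane remnant. The temperature and pH are mild, and any slowing in the disc is already included in your one-fifth figure. In a disc roughly 10 to 20 nm across, it stays suspended during the spin, passes the filter and reaches the cuvette with its cytochrome c site exposed. That population gives 0.5 × 0.2, or 10% of the maltoside activity.

The question is whether a molecule from the other half could arrive too. In a mitochondrial ghost or large fragment, it will pellet at 20,000 × g or be caught by the filter. In a vesicle around 100 nm across, it could escape both, and cyanide would not distinguish it from enzyme in a disc.

To double your result, however, a fifth of the unsolubilized oxidase would have to get through and work at the full maltoside rate, or all of it at the disc rate. These mitochondria have not been sonicated, so I would expect most remnants to sediment. An escaping molecule is also unlikely to run at full speed, because it sits in polymer-laden membrane, competes with the same anionic polymer for cytochrome c, and may face the inside of a sealed vesicle. As a rough illustration, a tenth of the remainder escaping at 20 to 50% of the maltoside rate adds only 1 to 2.5 percentage points.

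I would therefore predict about 10% of the complete extract's activity, perhaps slightly more, comparing equal amounts of starting mitochondria. If you later need to assign all of that activity to discs, a spin at 100,000 × g would show how much belongs to residual fragments.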